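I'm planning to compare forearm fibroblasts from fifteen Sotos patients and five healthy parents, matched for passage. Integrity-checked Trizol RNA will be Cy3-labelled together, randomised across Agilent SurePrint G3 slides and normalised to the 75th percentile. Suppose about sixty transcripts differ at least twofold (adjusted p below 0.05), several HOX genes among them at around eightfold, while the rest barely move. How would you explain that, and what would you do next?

My first question is whether the array could manufacture this pattern. One-colour labelling and percentile normalisation were developed for intact, polyadenylated RNA from broadly similar samples. They assume comparable labelling and that most transcripts stay put. Passage-matched fibroblasts with checked RNA fit those assumptions well. A scaling error would move thousands of transcripts together, and joint labelling with randomised slides leaves little room for a selective eightfold bias. Related HOX probes could cross-hybridise, but that would mainly blur which family member changed.

Next I wonder about biopsy position, because fibroblasts retain a HOX code that can differ severalfold between body sites. Here everyone is sampled at the forearm, so it would take a systematic sampling difference between groups. That seems unlikely, although I would check the records.

Age is harder to dismiss, since the parents are presumably much older than the patients. It could plausibly contribute some of the twofold changes, though I find it a less convincing explanation for eightfold HOX shifts at one site.

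I would read these as real differences in RNA abundance, most likely reflecting selective disturbance of developmental genes by NSD1 haploinsufficiency. Reduced H3K36 dimethylation can alter DNA methylation and Polycomb repression, which makes HOX loci plausible targets. Next I would confirm the leading genes by paralogue-specific RT-qPCR, adding age- and sex-matched forearm controls. I would then test whether NSD1 correction or knockdown moves them as predicted, and examine H3K36me2, H3K27me3 and DNA methylation at those loci.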